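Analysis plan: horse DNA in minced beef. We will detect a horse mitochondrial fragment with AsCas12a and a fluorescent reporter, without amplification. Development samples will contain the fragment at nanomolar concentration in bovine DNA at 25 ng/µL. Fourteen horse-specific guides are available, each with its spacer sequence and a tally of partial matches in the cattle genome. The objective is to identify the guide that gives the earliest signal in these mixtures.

Guides will be ranked on their seeds, the eight PAM-adjacent spacer bases, read on the guide strand. We will favor five or more purines, then low GC, and demote pyrimidine-rich seeds, especially uracil-rich ones, which background DNA tends to slow most. Match tallies will be secondary, because delays differ severalfold even between guides with equally frequent decoys (a PAM plus a matching seed). Since this ranking rests on limited evidence, finalists will be run in triplicate with and without bovine DNA. After subtracting no-target controls, we will select the shortest time to half-plateau in bovine DNA.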